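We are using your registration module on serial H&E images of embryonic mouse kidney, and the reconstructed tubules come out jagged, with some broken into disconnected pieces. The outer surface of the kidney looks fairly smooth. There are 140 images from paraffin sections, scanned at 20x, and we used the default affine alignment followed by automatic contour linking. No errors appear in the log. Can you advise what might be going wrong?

The likeliest cause is local distortion of the paraffin sections. Affine alignment can match the kidney's outline while leaving internal tubules offset enough to break links, without logging an error.

Flick between adjacent aligned images at several breaks, with contours displayed, and check these possibilities in order.

1. If neighboring tubules jump together, in different directions across the section, add elastic or B-spline registration after the affine step. Start with a grid spacing around 100 to 200 µm and keep the deformation smooth to preserve real bends. Fiji's TrakEM2 is an option for elastic alignment.
2. If breaks cluster at particular depths, look for folded, missing, flipped or misordered sections. Correct or exclude them, preserving their depth positions.
3. If the tissue holds steady but contours vanish or fail to link, outline the whole epithelium, since embryonic lumens often close. Allow links across one missing section and check tight bends manually.
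4. If contours connect but look stepped, verify pixel size and section spacing. Some stepping is normal with sections around 5 µm thick, and can be smoothed once connections are correct.

Test on about 20 sections, regenerating contours and links after realignment, before rerunning all 140. Where crowded tubules remain ambiguous, trace their centerlines by hand. Bear in mind that renal vesicles are naturally separate from the collecting ducts, so some isolated pieces may be real.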